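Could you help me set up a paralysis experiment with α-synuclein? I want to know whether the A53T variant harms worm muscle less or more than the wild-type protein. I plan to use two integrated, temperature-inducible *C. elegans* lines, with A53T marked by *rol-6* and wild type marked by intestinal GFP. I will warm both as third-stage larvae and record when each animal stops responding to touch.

Ordinarily you would overlay the curves and credit any gap to the variant, but your lines also differ in their marker. With inducible muscle Aβ42, Rollers paralyze later than intestinal GFP strains carrying the same construct. That evidence is informal, and whether α-synuclein behaves likewise is unknown, but you can't assume that the markers are neutral.

1. Obtain or build an A53T line with your wild-type line's GFP marker. Assay the pair together, and require a difference that persists across repeats.
2. Immunoblot both for total α-synuclein at the same time after warming, normalizing to total protein. Separate integrations can express different amounts even with identical markers. If the signals differ, choose better-matched lines.
3. Confirm an important result in an independent pair of Rollers, looking for the same direction of effect.

If rebuilding is expensive and wild-type α-synuclein lines exist with both markers, score and blot those first. No gap at similar expression suggests that the marker matters little in them. Otherwise, make the GFP-marked A53T line before judging the variant.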